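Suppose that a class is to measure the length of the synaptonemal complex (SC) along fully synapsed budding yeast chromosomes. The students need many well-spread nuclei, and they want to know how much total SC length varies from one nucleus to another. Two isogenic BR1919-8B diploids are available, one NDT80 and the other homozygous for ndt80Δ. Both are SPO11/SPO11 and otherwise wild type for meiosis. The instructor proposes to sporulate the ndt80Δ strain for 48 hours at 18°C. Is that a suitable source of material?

The ndt80Δ strain is suitable. Without Ndt80, cells remain in prophase, so synapsed nuclei accumulate instead of dismantling their SC and dividing.

Arrest causes trouble when the aim is to compare how spo11 mutants normally synapse. In this background, 48 hours of arrest at 18°C takes some severe hypomorphs, which make few meiotic DNA breaks, from rare partial synapsis to at least some SC in nearly all prophase nuclei. Experience at the bench is that other alleles gain little, so the gaps between alleles can be distorted. Such comparisons belong in NDT80 cells.

Here, however, both copies of SPO11 are wild type. These cells synapse fully with or without arrest, so there is no synapsis defect for the extra time to conceal. The class can follow the usual procedure.

1. Grow the ndt80Δ diploid in rich medium, wash the cells, and transfer them to sporulation medium.
2. Incubate the culture with good aeration for 48 hours at 18°C.
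3. Stain a small sample with DAPI and check that the cells have single nuclei, which confirms that they have not divided.
4. Digest the cell walls, and spread and fix the nuclei on clean slides.
5. Stain for Zip1 to reveal the SC and for Red1 to mark prophase chromosomes, and counterstain the DNA.
6. Select well-separated nuclei with Zip1 lines throughout. Leave out torn spreads, and do not mistake a bright Zip1 aggregate for a synapsed chromosome.
7. Photograph these nuclei at a calibrated magnification, trace each Zip1 line, and add up the lengths for each nucleus.
8. Report the mean and standard deviation, together with the genotype, temperature and length of arrest.

The exercise calls for a plentiful supply of synapsed wild-type nuclei, and arrest provides it. Use the ndt80Δ culture as the instructor proposes.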